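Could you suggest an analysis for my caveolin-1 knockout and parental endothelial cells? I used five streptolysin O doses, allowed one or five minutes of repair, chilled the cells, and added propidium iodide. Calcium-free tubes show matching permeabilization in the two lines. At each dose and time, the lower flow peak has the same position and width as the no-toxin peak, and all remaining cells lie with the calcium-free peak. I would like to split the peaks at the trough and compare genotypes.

Cells that reseal only partway take up a small amount of dye, which moves the lower peak to the right or creates an intermediate population. When that happens, a trough gate overstates repair, and the gate belongs at the edge of the no-toxin peak. Your lower peak stays put and everything else is fully bright, even at one minute across the doses. There are no partly sealed cells to misclassify, so your plan is sound.

1. Put one gate in the trough and apply it throughout.
2. Calculate the percentage unrepaired as 100 × (P − P₀)/(100 − P₀), taking P as the bright percentage with toxin and P₀ as that line's bright percentage without it.
3. Plot this against dose for each recovery time, and compare genotypes across independent experiments. Pay most attention to doses where parental cells start to struggle.
4. Interpret a gap that closes by five minutes as delayed repair.

Reports of partial resealing vary from lab to lab, so check the overlay as you add replicates, and include one in your figure.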